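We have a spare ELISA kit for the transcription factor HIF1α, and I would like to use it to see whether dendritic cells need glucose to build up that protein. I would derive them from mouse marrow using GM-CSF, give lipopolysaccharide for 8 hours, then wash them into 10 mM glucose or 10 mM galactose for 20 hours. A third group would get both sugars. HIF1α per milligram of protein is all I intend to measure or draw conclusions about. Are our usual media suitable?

They are. Galactose is a poor stand-in for starvation when the question concerns the growth regulator mTORC1 or the energy sensor AMPK. In activated dendritic cells like yours, cutting glucose turns the former off and the latter on, and galactose reproduces neither effect. Those questions require lowering glucose without a substitute.

Your conclusion concerns only HIF1α, and both treatments stop it accumulating in these cells. Your mixed-sugar group already covers direct effects of galactose and should resemble glucose alone. Keep your three media and run the ELISA.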